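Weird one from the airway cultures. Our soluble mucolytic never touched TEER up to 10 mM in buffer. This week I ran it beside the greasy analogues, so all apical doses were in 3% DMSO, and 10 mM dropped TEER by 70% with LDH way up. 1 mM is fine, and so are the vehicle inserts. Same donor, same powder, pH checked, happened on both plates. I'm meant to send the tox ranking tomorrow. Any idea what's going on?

My best bet is a combined effect of compound and DMSO. At 3%, DMSO adds roughly 400 mOsm/kg and can increase permeability, so cells may tolerate either alone but not both. Your vehicle inserts can't exclude that, and the LDH rise supports real damage.

Next most likely is a preparation problem, especially if both plates shared one solution. Check the arithmetic and that DMSO wasn't added twice. If you used a DMSO stock, it needed to be at least 333 mM, which a water-soluble salt may not reach, so look for crystals.

If you have inserts today, run fresh 10 mM in buffer, 1% and 3% DMSO, with matched vehicles, in triplicate at the same volume and exposure time. Read TEER and LDH, and measure osmolality if you can. Damage only with DMSO confirms the interaction, while none anywhere points to the original preparation. Damage in buffer too suggests the powder or cultures have changed.

Send the ranking tomorrow with this compound listed as "no TEER effect up to 10 mM in buffer; toxic at 10 mM but not 1 mM in 3% DMSO; vehicle interaction suspected." Rank compounds only within a vehicle. Mark the greasy analogues as provisional too, since DMSO could be exaggerating their toxicity, and retest them at 0.5% or less where solubility allows. In that run, keep the mucolytic in buffer, give each vehicle its own control, and add 1 and 10 mM in the analogues' vehicle to check whether the solvent still changes the result.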